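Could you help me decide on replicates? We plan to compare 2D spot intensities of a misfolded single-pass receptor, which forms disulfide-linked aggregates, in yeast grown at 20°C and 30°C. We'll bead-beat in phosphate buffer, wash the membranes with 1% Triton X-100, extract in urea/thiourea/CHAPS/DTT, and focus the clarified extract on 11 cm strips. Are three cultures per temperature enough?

Before counting cultures, notice that one step strips away the membrane in which your misfolded protein sits. Aggregates uncovered like this can grow, probably because their exposed membrane-spanning segments stick together.

In yeast, a Triton wash can enlarge them until your extraction buffer no longer dissolves them. Most of the receptor could leave in the clarifying spin at both temperatures, and extra replicates would only measure the remnant more precisely.

Skip the wash, or rinse in detergent-free lysis buffer. Resuspend the membranes from each gram of cells directly in 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, and mix for an hour at room temperature. After clarifying, check recovery by blotting equal proportions of supernatant and SDS/DTT-boiled pellet. Then start with three cultures per temperature, all prepared without Triton, and let their scatter set the final number.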